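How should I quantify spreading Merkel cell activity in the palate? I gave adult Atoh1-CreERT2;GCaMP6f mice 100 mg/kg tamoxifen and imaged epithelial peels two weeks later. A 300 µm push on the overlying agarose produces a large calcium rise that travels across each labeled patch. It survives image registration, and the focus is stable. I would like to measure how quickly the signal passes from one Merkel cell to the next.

Those waves may well be running through non-Merkel cells. With that driver in adult oral tissue, as little as a tenth of the labeled area may be Merkel cells. Other epithelial cells produce large, spreading responses to compression, even when Merkel cells are absent. Registration cannot tell you which cell type fired.

Stain your peels for GFP and keratin 8 (K8), and calculate double-positive area over total GFP area. The mislabeling has not been characterized across many reporters or dosing schedules, so your own ratio is what counts. If it is poor, raising the tamoxifen dose probably won't help. Move to VGLUT3-Cre, repeat the stain, and measure separate 9–12 µm cell bodies, leaving the patches out.

Call your current results "responses of labeled epithelial cells," except where you can match a responder to a K8-positive cell. To learn whether the wave needs Merkel cells at all, load tissue from epithelial Atoh1 knockouts with Fura-2 and give it the same push. A wave that persists does not require them.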